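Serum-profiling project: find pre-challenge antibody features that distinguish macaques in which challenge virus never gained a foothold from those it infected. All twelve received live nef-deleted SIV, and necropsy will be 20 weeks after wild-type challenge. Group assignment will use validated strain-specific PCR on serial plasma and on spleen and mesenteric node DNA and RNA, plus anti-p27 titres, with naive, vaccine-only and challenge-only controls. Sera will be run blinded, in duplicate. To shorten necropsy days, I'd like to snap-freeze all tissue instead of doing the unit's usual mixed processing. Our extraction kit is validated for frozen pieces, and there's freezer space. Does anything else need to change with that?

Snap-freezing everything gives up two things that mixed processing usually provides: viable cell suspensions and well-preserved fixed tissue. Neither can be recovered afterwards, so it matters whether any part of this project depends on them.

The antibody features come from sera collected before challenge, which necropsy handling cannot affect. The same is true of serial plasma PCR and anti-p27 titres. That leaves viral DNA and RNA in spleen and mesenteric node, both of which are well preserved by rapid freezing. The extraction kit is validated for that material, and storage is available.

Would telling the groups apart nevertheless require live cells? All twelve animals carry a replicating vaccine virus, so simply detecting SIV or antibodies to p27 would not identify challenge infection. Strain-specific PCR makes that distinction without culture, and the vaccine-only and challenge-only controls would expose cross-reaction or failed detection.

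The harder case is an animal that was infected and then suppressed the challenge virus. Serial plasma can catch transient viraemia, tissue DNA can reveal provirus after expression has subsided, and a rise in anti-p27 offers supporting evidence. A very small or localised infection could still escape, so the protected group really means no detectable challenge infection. That falls short of your aim, because an animal that was briefly infected and then cleared the virus could pass all these tests. Its serum would then be counted as an example of complete protection. This is only a risk, but twelve animals leave little room for misclassification.

Can anything distinguish the strains once their nucleic acid is undetectable? Only the challenge virus encodes intact Nef. If it infected cells, it may have primed T cells against the region missing from the vaccine, and that memory could outlast the infection. Sections might also reveal scattered Nef-positive cells absent from the piece extracted. Those tests need the viable cells and fixed tissue you would be giving up.

Freeze the PCR samples, but keep viable mesenteric node cells and a fixed spleen block from each animal. Test the cells with Nef peptides unique to the challenge strain, and stain the spleen for wild-type Nef, reading both against your controls. Put animals with only these traces in a separate group of probable controlled or cleared infections before comparing the sera.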